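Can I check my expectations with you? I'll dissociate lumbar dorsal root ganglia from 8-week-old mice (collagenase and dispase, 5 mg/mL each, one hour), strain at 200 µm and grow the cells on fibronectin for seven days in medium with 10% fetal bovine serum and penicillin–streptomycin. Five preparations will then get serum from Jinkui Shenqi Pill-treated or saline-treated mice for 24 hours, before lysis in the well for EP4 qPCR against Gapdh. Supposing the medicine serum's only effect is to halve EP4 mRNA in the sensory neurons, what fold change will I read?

Your lysate will contain RNA from everything in the well. Adult sensory neurons do not divide, whereas satellite glia, Schwann cells and fibroblasts pass through a 200 µm strainer and proliferate in 10% serum. After seven days without an antimitotic or purification step, they will probably far outnumber the neurons. EP4 is not neuron-specific, since fibroblasts and residual macrophages, among others, can express it.

Having the same cell mixture in both arms does not cancel this. Gapdh corrects for total input, but unchanged non-neuronal EP4 remains in both the treated and control signals. If neurons supply a fraction f of control EP4 mRNA, your fold change is 1 − 0.5f. Neurons are large and RNA-rich, so their share may exceed their share of cells, but reading 0.55 or lower would require them to supply at least 90%, which is unlikely here.

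Expect a value much nearer 1 than the true 0.5, roughly 0.8–0.95 if neurons supply 10–40% of the transcript. That share is an estimate and needs measuring, but such a change could easily disappear in qPCR noise. To recover the halving, enrich the neurons through a BSA or Percoll cushion and suppress dividing cells with cytarabine, or quantify EP4 in identified neurons by in situ hybridization. Switching to a neuronal reference gene would not remove the extra EP4.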